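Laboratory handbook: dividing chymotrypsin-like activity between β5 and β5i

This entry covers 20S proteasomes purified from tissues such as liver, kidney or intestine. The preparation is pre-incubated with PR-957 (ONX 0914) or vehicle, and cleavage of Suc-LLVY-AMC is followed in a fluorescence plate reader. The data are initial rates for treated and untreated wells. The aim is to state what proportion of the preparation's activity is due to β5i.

The choice of calibration enzyme matters most. The single intermediate, β1–β2–β5i, needs more inhibitor than the other β5i subtypes. A dose just sufficient for immunoproteasome leaves it partly active, making β5i look smaller and β5 larger.

1. Collect standard proteasome, immunoproteasome, double intermediate (β1i–β2–β5i) and, above all, single intermediate. Purify the last from standard-proteasome cells strongly overexpressing β5i. Confirm complete β5 replacement by immunoblot or mass spectrometry, because residual β5 would mimic resistance.

2. Titrate references and sample from about 10 nM to 10 µM. Match enzyme concentration and pre-incubation, since both can affect apparent potency. Calculate I = 1 − treated rate/vehicle rate.

3. Select a dose that fully blocks single intermediate and spares standard proteasome. Too little misses β5i, while too much inhibits β5. Try 1 µM for 30 minutes at 37°C, but follow your curves. If there is no clean window, take the widest gap between those two curves.

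4. Assuming activities add, compute f = (I_sample − I_standard)/(I_reference − I_standard) twice. Immunoproteasome gives the lower estimate and single intermediate the upper. Report both, because the sample's subtype mixture is unknown.

5. If you lack single intermediate, use the highest dose sparing standard proteasome and call the result a lower bound. Suspect intermediates when sample activity keeps dropping after immunoproteasome is blocked but before standard proteasome responds.

6. Immunodeplete β5i and test whether resistant activity falls, which would show that some belonged to β5i-containing particles. Until then, describe it as possibly coming from both standard and incompletely inhibited single intermediate proteasomes.

These precautions can be skipped when single intermediates are known to be absent. The sensitivity difference rests on limited evidence from engineered human cells, without tissue validation, so confirm it in step 2. Results describe activity and do not count particles. Validate protein substrates separately, because other subunits may contribute to their breakdown.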